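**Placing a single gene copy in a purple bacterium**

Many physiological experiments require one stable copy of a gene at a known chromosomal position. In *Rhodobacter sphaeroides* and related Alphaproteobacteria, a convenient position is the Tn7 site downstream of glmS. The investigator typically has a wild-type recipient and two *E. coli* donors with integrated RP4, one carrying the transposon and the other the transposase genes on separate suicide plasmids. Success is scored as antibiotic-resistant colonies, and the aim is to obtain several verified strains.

Mixing only these three strains may produce no colonies in wild-type *R. sphaeroides*. Plan from the outset to add a fourth strain bearing an RP4 helper plasmid, such as pEVS104. Although it duplicates functions the donors possess, it improves recovery by an unknown mechanism. Like the donors, it should ideally require diaminopimelate (DAP), which allows counterselection.

Wash each culture and bring it to OD600 3. To 1 mL of recipient, add 200 µL of transposase donor, 400 µL of transposon donor and 400 µL of helper. Centrifuge at 4,000 × g and spot the cells on agar with DAP and no antibiotic. Mate at 30°C for four hours, and also try overnight, since these conditions suit *Novosphingobium* and may need adjusting.

Recover the cells in 1 mL. Plate dilutions and the concentrated remainder on selective Sistrom's medium lacking DAP, and count viable recipients without antibiotic. Frequency equals resistant CFU divided by total recipient CFU, and expected colonies equal frequency times recipients plated. Until the frequency is known, run several matings and expect few colonies.

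For substantially better recovery, supply transposase in advance, since its transient expression is probably limiting. Establish a replicating pBBR1 plasmid constitutively expressing tnsABCD in the recipient, grow it under selection, such as 25 µg/mL spectinomycin, and mate in the transposon. Afterwards, grow integrants without selection for 24 hours and patch twenty, expecting about a third to have lost the plasmid marker. This adds a round of construction, so begin it in parallel when facing a deadline.

Verify the junction by PCR and measure cargo expression, preferring a near-consensus σ70 promoter to the reportedly inactive lac promoter. Insertions persist for dozens of unselected generations, but growth in minimal medium may suffer slightly, so compare integrants with the parent in the experimental medium.

These recommendations rest on limited evidence, which for pre-expression covers only *Rhodobacter*. Parallel matings will show their value in another strain. Neither is necessary where three strains already yield enough integrants.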